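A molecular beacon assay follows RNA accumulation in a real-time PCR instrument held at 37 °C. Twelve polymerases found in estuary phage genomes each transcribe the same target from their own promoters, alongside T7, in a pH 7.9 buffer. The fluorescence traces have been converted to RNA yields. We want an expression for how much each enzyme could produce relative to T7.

Write measured yield as Y = M × f(pH), where M is peak yield and f is the fraction retained. Then Y/Y(T7) = [M/M(T7)] × [f/f(T7)].

The fractions cancel only if equal. In T7 buffer, f(T7) is near one, but a candidate peaking sharply around 6.5 may retain just a half to a sixth, recovering little by 7.0.

Therefore, transcribe at pH 6.5 and 7.5 before ranking, read stopped samples with the beacon in one neutral buffer, and divide each enzyme's best blank-subtracted yield by T7's best. Such peaks are sparsely documented, so measure each candidate.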